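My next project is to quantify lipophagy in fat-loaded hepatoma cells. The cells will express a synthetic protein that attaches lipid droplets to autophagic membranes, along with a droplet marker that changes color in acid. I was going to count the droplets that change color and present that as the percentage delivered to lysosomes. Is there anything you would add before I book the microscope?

I would add a lysosomal membrane marker and save the medium. In HepG2 hepatoma cells, this kind of tethering dims lysosomal acidity signals and sends triglyceride out by lysosomal exocytosis. The odds are that your color count will fall short of delivery, by a margin you cannot predict.

Image your marker, a neutral lipid stain and tagged LAMP1 in separate channels in live cells. Include controls whose tether cannot bind LC3. Pick out droplets completely surrounded by LAMP1, without requiring LysoTracker staining, and ask what fraction pass your color cutoff. This is the number that matters most, since each failure is a delivered droplet you would have missed. Then clamp at pH 4.5 to see whether the marker can still respond. Free droplets acidify too, so clamped counts do not measure delivery.

In parallel wells, measure triglyceride in cells and medium after six hours without serum.

Present your color count as an acidified fraction alongside export, and if many enclosed droplets fail, start by trying enclosure as your delivery count.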